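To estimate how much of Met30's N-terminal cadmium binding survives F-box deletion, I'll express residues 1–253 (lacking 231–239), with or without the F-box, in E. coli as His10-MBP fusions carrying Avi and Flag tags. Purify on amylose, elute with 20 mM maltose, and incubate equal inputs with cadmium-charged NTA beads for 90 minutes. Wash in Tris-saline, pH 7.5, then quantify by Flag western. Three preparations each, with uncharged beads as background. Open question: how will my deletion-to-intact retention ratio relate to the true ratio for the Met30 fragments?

Retention reports Met30 binding only if the rest of the fusion has little affinity for the beads. Here both proteins carry His10, and nothing in the procedure removes it. Polyhistidine coordinates immobilised cadmium as well as nickel. Although cadmium binding is weaker, ten adjacent histidines facing a densely charged resin should give substantial capture, particularly at pH 7.5 with no imidazole in the wash.

For this to be harmless, capture through the tag would have to be small beside capture through Met30, which is unlikely. Uncharged beads cannot correct for it, because tag binding also requires the metal. The background will look clean and the three preparations may agree closely. As a rough illustration, true signals of 20 and 100 give a ratio of 0.2, but adding 200 units of tag binding to each gives 0.73. If the tag alone captures nearly all the input, the difference disappears.

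The measured deletion-to-intact ratio will therefore be pulled towards 1. If deleting the F-box weakens binding, the assay will overestimate how much survives, possibly suggesting no loss at all, and a ratio near 1 will be uninterpretable. The constructs should be remade without His10, which amylose purification does not need, or the tag should be cleaved and removed while retaining Flag. A matching MBP-Avi-Flag protein on cadmium-charged beads should then define background, with loading kept below saturation. Simply subtracting a His10-MBP control is unreliable, because tag and Met30 binding need not be additive.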